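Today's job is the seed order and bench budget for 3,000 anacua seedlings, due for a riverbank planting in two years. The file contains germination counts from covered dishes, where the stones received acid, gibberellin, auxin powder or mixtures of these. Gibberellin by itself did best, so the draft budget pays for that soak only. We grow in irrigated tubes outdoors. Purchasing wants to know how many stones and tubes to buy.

The order is 3,000 divided by live seedlings per stone sown, and I do not have that denominator yet. A dish holds hormone against the stone, while our tubes drain. Gibberellin alone could fail there, and a mixture that looked poor could succeed. A routine safety margin would not rescue an order that is severalfold short and based on the wrong treatment.

So I need a pilot in our tubes, with our mix and watering. I will sow about 70 stones each as untreated, acid only, gibberellin only, auxin only, acid plus gibberellin, and all three. Acid comes first, timed for anacua, followed by neutralizing, washing and drying. Then I soak, dry again and dust.

After two months or more, I will fit a binomial model and divide 3,000 by the best treatment's seedling proportion, using its lower confidence limit for a cautious order. This reversal is known from just one other species, so anacua may differ. Until the pilot tells me, acid and auxin stay in the budget.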